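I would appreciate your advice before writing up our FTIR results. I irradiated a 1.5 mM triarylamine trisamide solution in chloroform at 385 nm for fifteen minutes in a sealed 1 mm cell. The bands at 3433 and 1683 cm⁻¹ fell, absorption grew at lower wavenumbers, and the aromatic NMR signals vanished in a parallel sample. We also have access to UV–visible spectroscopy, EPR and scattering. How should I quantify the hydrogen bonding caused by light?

The standard calculation assigns all lost free N–H intensity to hydrogen bonds, which can overcount them once light has oxidised some triarylamine. Radical cations deplete that band too, and seem to involve neutral molecules through mixed-valence association. Just a few percent can perturb several times their own number, potentially inflating apparent bonding by tens of points. Plan on reporting an upper limit.

1. Split a fresh solution. Scan one half immediately before irradiating it, and keep the other dark with the same timing and temperature history. At your concentration, assembly can occur spontaneously.

2. Convert each spectrum using α = 1 − A/(cℓε). Use the integrated 3433 cm⁻¹ absorbance for A, your total concentration and cell length for c and ℓ, and the integrated absorptivity per mole of fully dissociated neutral trisamide for ε.

3. Collect spectra throughout exposure and locate the new absorption. Hydrogen-bonded stacks appear near 3290 and 1655 cm⁻¹. A very broad 3200 cm⁻¹ band and a sharp 1566 cm⁻¹ band indicate oxidised and mixed-valence species, so do not count them as bonded amide.

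4. Plot normalised time courses for 1566 cm⁻¹, 820 nm and radical content from EPR against TEMPO. If free N–H loss keeps pace, oxidation could explain it. Do not subtract the radical percentage, even if the radicals look localised, because the affected population is larger.

5. Write, "Bonding was approximately X% before exposure and no more than Y% afterwards, a gain of no more than Y − X points, at R% radicals." This does not establish that any gain occurred.

6. Conclude that light drives hydrogen-bonded assembly only if both stack bands grow beyond the control and scattering supports it. Measure before the radicals decay. Your missing NMR signals cannot decide this, since exchange with radicals also erases peaks.

This interpretation rests on just two close homologues, and scattering can miss small aggregates. Some extra bonding may be real, so use the time series to verify the band positions and the effect's size for your compound.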